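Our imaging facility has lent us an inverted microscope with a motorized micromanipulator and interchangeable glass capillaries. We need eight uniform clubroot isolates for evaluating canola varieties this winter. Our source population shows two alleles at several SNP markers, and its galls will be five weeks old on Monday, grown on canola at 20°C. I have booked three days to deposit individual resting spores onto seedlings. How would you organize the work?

Fit a wider capillary and collect whole spore-filled host cells. However precisely the instrument delivers a lone spore, expect the great majority to fail. One cell's contents infect most pots, and despite comprising thousands of spores, they usually yield a nearly pure isolate.

On Monday, confirm that the spores are mature and freeze some tissue for DNA. Give fresh, chopped gall 90 minutes of gentle shaking in the dark at room temperature, in protoplast buffer containing 1% cellulase and 0.5% pectolyase. Aspirate crisp-edged cells, which will keep their original shape. Skip any that leak or show partitions. Move each through clean drops until you see no stray spores.

Release its contents by gentle vortexing with small beads in 100 µL of water for about 12 minutes. Use one pot of three six-day-old susceptible seedlings per cell, and prepare spares.

Five weeks later, screen with your markers, then sequence parent and candidates to at least 40× with matching filters that keep mixed calls. Re-isolate anything above roughly 1% mixed SNPs. The approach rests on one laboratory's experience, and occasional isolates remain mixed.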